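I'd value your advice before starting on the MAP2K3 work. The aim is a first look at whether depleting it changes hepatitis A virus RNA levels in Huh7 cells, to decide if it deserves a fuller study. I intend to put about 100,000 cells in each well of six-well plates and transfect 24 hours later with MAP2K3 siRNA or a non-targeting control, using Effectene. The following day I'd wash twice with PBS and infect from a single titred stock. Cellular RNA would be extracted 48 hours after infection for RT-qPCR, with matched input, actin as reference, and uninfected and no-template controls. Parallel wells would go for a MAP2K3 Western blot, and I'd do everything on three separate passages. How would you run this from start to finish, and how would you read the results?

The measurement is cell-associated viral RNA relative to actin, so the question is whether anything besides MAP2K3 depletion could separate the two siRNA groups.

Effectene can stress cells, and lipid-delivered RNA can stimulate innate responses, but the non-targeting wells share those exposures and the PBS washes. Toxicity peculiar to the MAP2K3 siRNA would not cancel. However, matched RNA input and actin normalisation largely absorb modest differences in cell number. A misleading fall would require substantially unhealthy cells, which is unlikely after three days of partial depletion of this kinase and should show as detachment, poor RNA yield or shifted actin Ct values.

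RT-qPCR also detects leftover inoculum, which matters because hepatitis A virus grows slowly. A common stock should contribute similarly to both groups, so this would mainly shrink a real difference. Washing after adsorption and sampling an early well will show whether the 48-hour signal has risen clearly above input, as expected for a culture-adapted stock.

The plan is suitable for a first look. Seed as proposed, transfect at 24 hours with equal siRNA and reagent amounts, and wash and infect the next day. Remove the inoculum after adsorption, wash, refeed and collect the baseline well. Blot parallel wells at harvest and ideally at infection, since depletion may still be developing then and effects on entry could be missed. At 48 hours, record confluence, extract RNA and calculate the actin-normalised fold change against the non-targeting control within each passage. Uninfected and no-template controls should be negative for viral RNA.

With clear knockdown, healthy cells and steady actin, a consistent decrease suggests that MAP2K3 supports viral RNA accumulation, while an increase suggests that it restrains it. Either merits a fuller study, beginning with a second siRNA or rescue. No change argues against a large role in this window, but is uninformative if knockdown was poor.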